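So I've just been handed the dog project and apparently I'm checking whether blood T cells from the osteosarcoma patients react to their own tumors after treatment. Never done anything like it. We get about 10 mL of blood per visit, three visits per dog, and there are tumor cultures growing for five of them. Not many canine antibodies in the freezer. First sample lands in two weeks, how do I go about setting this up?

I'd freeze PBMCs from each visit, then run each dog's three visits together in a canine interferon gamma ELISpot. The kit supplies the antibodies, so order it now and practice on healthy dog blood.

Collect into heparin, ideally starting before treatment, and separate over Ficoll the same day. Expect roughly 10 million cells. Freeze in 90% serum with 10% DMSO and store in liquid nitrogen. Meanwhile, bank early tumor passages and check for mycoplasma and fibroblast overgrowth.

Rest thawed PBMCs overnight, then plate 200,000 with 20,000 irradiated autologous tumor cells in triplicate for 24 to 48 hours. Include PBMCs alone, tumor alone, ConA and, ideally, autologous fibroblasts.

If spots are scarce, expand on tumor with IL-2 for ten days and retest. For dogs without cultures, try frozen tumor lysate.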